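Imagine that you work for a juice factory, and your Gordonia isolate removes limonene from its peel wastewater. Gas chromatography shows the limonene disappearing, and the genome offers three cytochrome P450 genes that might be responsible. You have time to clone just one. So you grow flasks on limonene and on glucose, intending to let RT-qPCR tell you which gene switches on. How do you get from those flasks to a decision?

Your decision needs intact RNA, and that depends on how you open the cells. You will want to smash that mycolic acid coat with steel beads, but any RNA you recover will usually be damaged. Digest the wall instead. Give 10 mg of drained cells 100 µL of lysozyme at 40 mg/mL. Yes, forty! Leave out detergent, and wait a full hour at 37 °C. Then go into kit lysis buffer and onto a silica column, because finishing with TRIzol generally fails. Expect almost every preparation to be intact, confirm that on a gel, and only then compare your three genes.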